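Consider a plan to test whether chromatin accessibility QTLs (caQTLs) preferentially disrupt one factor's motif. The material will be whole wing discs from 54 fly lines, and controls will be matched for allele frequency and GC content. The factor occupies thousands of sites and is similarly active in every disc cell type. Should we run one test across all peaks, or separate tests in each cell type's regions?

Sequence composition might seem the main threat, but the controls are matched for it. More relevant is that one test combines several populations, which weakens any signal they do not share. Total bending in a crawling worm, for instance, can hide a rise in undulation behind a fall in turning. With caQTLs, a factor confined to one cell type gets lost among variants from the others, unless both caQTLs and controls are restricted to its regions.

This factor, however, works throughout the disc. Every cell type contributes signal, and splitting would reduce counts while multiplying tests. Score both alleles and run one Fisher's exact test, comparing all caQTLs with the controls from all peaks.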